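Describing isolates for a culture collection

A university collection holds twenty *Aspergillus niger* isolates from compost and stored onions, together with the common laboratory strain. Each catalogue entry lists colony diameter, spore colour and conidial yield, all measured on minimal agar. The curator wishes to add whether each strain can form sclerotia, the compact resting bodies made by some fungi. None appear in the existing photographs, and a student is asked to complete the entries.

A bare plate says little about this capacity. Even the laboratory strain, ordinarily barren, can form abundant sclerotia when exposed to the detergent Triton X-100 on a suitable base. Minimal and complete media do not support this induction, so separate plates are required.

Prepare agar containing 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100 (1% v/v) per litre, along with a detergent-free set. Spread 25–100 conidia per 9 cm plate and incubate at 30°C under consistent lighting. Examine colony margins with a stereomicroscope on day 6, and again on day 14 for late formers. Divide the sclerotia on well-separated colonies by the number of those colonies, noting plate density and colony size. Include the laboratory strain in each of about three runs.

Many wild isolates respond, but the evidence is qualitative and strains differ. Retest a negative isolate at 0, 0.05, 0.1, 0.5 and 1% Triton, and on oatmeal agar too. Catalogue the result as "Triton-induced sclerotia", which does not imply fertility.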